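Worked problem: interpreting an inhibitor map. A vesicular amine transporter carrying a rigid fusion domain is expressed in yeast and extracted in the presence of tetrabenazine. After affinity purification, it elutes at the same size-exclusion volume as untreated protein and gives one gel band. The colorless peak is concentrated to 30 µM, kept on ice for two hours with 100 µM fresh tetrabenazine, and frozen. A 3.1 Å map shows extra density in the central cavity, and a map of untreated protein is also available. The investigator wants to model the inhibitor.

Occupancy is in particular doubt when a transporter meets its inhibitor only during extraction and then passes through drug-free columns. Even a compound considered nearly irreversible in energized membranes can be missing afterward. Here, however, the purified protein was incubated with excess drug immediately before freezing, and no later step could wash it away. There is also no size shift, color or extra band to suggest a captured host complex. Ordinary ligand modeling is appropriate, and no new preparation is needed.

1. Fit and refine the protein first, leaving the cavity empty. Let the map determine the conformation, and place the pocket side chains so that their density is not assigned to the drug.

2. Align the treated and untreated maps, filter them to the same resolution, and view them at comparable contour levels. Confirm that the cavity feature belongs to the treated sample, and note any helix movements.

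3. Inspect both half maps. A real feature should appear in each without heavy sharpening.

4. Generate geometric restraints for the inhibitor, checking its stereochemistry. Fit each plausible orientation, and consider whether detergent or lipid would explain the shape better.

5. Refine the best pose together with the protein in real space. Examine the local map correlation, clashes, ligand strain and polar contacts.

6. Report the drug concentration, incubation time and local resolution, and show the ligand density at the same contour as neighboring residues. If two poses fit equally well, say so.

Laboratories have had mixed results with inhibitor retention in detergent, and experience with one transporter may not transfer to another. The comparison in step 2 provides the check for this sample. If it supports binding and the refined pose is chemically sensible, deposit the model as the inhibitor complex.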